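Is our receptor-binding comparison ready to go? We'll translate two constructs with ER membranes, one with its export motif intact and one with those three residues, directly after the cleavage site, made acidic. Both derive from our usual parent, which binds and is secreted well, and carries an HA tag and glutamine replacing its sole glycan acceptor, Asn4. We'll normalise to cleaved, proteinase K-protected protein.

Untranslocated precursor is the usual concern, but your protease step keeps it out of the normalisation. The design does resemble those where one edit removes two things, as when deleting a polymerase loop also takes a DNA-gripping hinge and inflates the loop's importance. Acidic residues here can cost a protein its position-four glycan without affecting cleavage. That isn't seen in every lab, and anyone retaining Asn4 should check with Endo H.

For it to confound a comparison, though, one construct must have a glycan to lose. Both of yours have glutamine there, and you know that this background binds and is secreted. Run the pair as planned, and read a binding difference as an effect of the motif substitution.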